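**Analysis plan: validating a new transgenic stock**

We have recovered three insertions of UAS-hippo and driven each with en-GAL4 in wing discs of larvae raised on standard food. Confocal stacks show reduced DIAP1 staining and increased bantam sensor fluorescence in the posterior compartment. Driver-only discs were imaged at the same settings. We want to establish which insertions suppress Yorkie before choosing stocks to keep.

These signals arise because Yorkie drives diap1 and bantam, and bantam represses its sensor, so losing Yorkie activity dims DIAP1 and brightens the sensor. TOR hyperactivation can create the same picture without detectable Yorkie inhibition, making transcriptional reporters necessary when insulin or TOR signaling is altered. Our transgene, however, acts directly in the Hippo pathway, where both readouts remain useful.

We will therefore calculate posterior-to-anterior intensity ratios for each disc and compare every insertion with driver-only controls. Insertions giving lower DIAP1 and higher sensor ratios will be scored as suppressing Yorkie.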